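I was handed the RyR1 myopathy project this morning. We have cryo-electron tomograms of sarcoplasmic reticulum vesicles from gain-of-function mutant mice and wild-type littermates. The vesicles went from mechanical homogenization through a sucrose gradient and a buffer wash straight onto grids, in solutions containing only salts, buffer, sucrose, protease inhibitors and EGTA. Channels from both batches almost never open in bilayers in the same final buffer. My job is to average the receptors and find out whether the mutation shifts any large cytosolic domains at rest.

My starting expectation is that both sets of receptors are closed. Is there a reason to distrust the resting recordings here?

There would be if this were protein solubilized in CHAPS and lipid. That preparation can behave like an activator, probably through the detergent, and can open a sensitized mutant while leaving wild type shut. I would then want mildly stimulated recordings before predicting anything. But these receptors have never met detergent, either during isolation or at freezing. They are still in their own membrane, with calcium chelated and no agonist added. The resting recordings are the appropriate guide, so I will run an ordinary closed-state comparison.

First, I will pick receptors from both sets of tomograms by the same criteria, using the membrane to set their initial orientations.

Second, I will align and classify the subtomograms with the same settings and a common low-pass-filtered reference, removing false picks and damaged particles. I can estimate yield on the assumption that nearly all good particles contribute to one state.

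Third, I will refine independent half-sets for each genotype and estimate local resolution. If the inner helices are resolved, I will inspect the gate as I would for any channel map. If they are not, I will say that closure is inferred from the conditions and recordings, since the outline of the cytosolic shell cannot establish it.

Fourth, I will filter both averages to the same resolution, align them on the transmembrane region, and fit the large domains as rigid bodies. A shift will count only if it appears in both half-sets and exceeds the disagreement between them.

Finally, I will describe any reproducible shift as a difference between resting mutant and wild-type receptors in native membrane. I see no need for extra recordings or a modulator, so I can start picking today.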